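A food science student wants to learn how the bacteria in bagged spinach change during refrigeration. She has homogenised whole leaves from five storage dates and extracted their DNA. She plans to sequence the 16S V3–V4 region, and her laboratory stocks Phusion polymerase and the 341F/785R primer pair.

**1. What should she change about her primers?**

The standard pair copies abundant organelle DNA. She should align it against spinach organelle genes and, if possible, end the reverse primer where bacteria share a base that differs in chloroplast. That single 3′ mismatch can nearly abolish chloroplast reads without blockers. A database search requiring perfect matches in the last five bases will show whether she loses taxa she needs.

**2. Why is that change unsafe on its own?**

Phusion proofreads, so it will probably excise the mismatch and amplify chloroplast again. From the outset, she needs either a phosphorothioate linkage between the two terminal bases or non-proofreading Taq. Laboratories' experiences conflict, but unexplained success without protection is no basis for a protocol.

**3. What bacterial yield can she assume?**

She cannot assume any yet. Even for grapevine galls, the provisional 30–90%, with mostly mitochondria remaining, applies only after suppression is verified. Leaves may give much less. She should pilot both primer pairs, tally chloroplast, mitochondrial and bacterial reads, and budget from the modified pair's lowest bacterial fraction.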